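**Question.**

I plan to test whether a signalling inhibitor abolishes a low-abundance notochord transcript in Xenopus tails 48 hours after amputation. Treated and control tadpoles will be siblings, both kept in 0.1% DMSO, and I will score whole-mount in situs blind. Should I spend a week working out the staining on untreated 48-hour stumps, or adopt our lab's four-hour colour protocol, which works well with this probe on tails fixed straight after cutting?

**Best answer.** People will ask about solvent effects, but both groups get the same DMSO, so that is covered.

What I would question is borrowing a method proven on exposed tissue for use on covered tissue. An agent has to arrive before it can act, and a failure to arrive looks just like a true negative. Antibiotic testing has a similar trap: a good drug can appear useless against bacteria inside implanted tubing, probably because tissue blocks the ends, and yet work when the tubing is slit.

Your tube is the notochord. Reagents enter it readily through a fresh cut, but epithelium closes that route within a day. With the lab protocol, even your controls may be blank, and you could conclude that the inhibitor has nothing to suppress.

So spend the week, and tune the assay on the sealed stumps. Lengthen proteinase K to 15 minutes, wash for 10 minutes at a time in PBS plus 0.2% Tween, and leave the tails in BM Purple with levamisole for around 24 hours. Require clear notochord signal in untreated stumps, with clean sense controls, before scoring the drug. These changes restore detection without guaranteeing equal penetration, so verify any loss by probing sections.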